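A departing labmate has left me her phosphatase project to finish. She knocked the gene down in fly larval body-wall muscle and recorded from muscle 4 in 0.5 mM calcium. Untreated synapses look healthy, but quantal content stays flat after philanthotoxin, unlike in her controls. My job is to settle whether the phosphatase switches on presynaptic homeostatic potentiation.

My first instinct is to repeat her recordings with more larvae. That would miss a block that lifts at physiological calcium, which can happen even with healthy-looking, muscle-only knockdowns. Instead, I'll voltage-clamp knockdowns and controls at 1.5 mM, with and without toxin, leaving magnesium alone. I'll check whether treatment raises quantal content, the ratio of mean evoked to mean miniature amplitude. I'll also treat at 0.3 mM and record the moment I've switched to 1.5 mM. If compensation is complete, induction probably worked, and low calcium was limiting expression.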